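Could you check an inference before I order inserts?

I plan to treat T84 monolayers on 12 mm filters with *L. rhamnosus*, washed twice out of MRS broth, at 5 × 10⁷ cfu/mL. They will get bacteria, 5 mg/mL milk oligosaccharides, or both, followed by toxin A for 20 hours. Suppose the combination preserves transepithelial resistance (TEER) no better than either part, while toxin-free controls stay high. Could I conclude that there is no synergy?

**Reply**

Leftover broth can protect cells and blur such comparisons, but your washes take care of that.

My concern is that you would be judging a partnership from one starting density of something that reproduces. Given long enough, a dense population can reach its limit with or without assistance, so a benefit tied to that assistance may show only from a sparse start.

Above about 10⁶ cfu/mL, your bacteria reach similar final numbers whether or not they get oligosaccharides. That is probably only part of the explanation, but above 10⁷ the joint protection is gone. You would be reporting a false negative for a pair that works at a few hundred times less.

Your controls wouldn't warn you, as an excessive inoculum lowers TEER only when toxin is present. Begin near 10⁵ cfu/mL instead, and cover 10³ to 10⁸ in tenfold steps under challenge, with and without the sugars. Keep wells that acidify, since pH 5 is compatible with good protection. Then ask, at each dose, whether combined protection exceeds the sum of the separate effects.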